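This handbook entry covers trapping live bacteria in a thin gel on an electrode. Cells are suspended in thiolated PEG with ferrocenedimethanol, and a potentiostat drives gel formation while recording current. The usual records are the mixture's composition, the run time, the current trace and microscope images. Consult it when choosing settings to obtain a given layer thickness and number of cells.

1. **Set mediator concentration first, with cells present.** Begin at 5 mM and +0.8 V. Below about 2 mM, expect charge but little gel, even in modest suspensions. Cells probably consume the oxidant nearly as fast as it arrives, so running longer to match charge achieves little.
2. **Standardize the wait after loading.** Settling changes how many cells are trapped.
3. **Label about 0.1% of the PEG and image rinsed gels confocally.** Cell positions miss empty gel.
4. **Survey 0.5–5 mM for 10–120 s.** Graph thickness and cell count against Q = ∫I dt by concentration, since pooling hides the threshold.
5. **Compare equal charges, recording Q/(area × time).** This reflects oxidant delivery rate. Stalled thickness calls for more mediator, and gelation with inert beads implicates the cells.
6. **Adjust duration last.** At 5 mM, one minute gives roughly 60 µm. Growth slows with time and rarely passes 100 µm.
7. **Recalibrate for new organisms, mediators or electrodes.** The threshold reflects one E. coli formulation and runs up to two minutes. It does not cover cell-free gels.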